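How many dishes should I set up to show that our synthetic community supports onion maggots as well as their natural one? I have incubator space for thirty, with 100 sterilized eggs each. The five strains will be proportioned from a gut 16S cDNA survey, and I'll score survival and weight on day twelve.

Every dish will inherit one estimate, in which signal strength stands in for abundance. If signal per cell differs between members, that estimate is biased, and replication cannot average it away. Your cDNA tracks rRNA, so it may overstate the dominant genus or promote another. Strains that work in DNA-based ratios can, in RNA-based ratios, be worse for larvae than no bacteria. You could spend thirty dishes rejecting the right strains.

Set the proportions from gut DNA first, giving each member its mean abundance divided by the five-member total. Labs' results are mixed on how RNA and DNA profiles differ, so use your space to check both recipes. Try seven dishes each of the DNA recipe, your cDNA recipe, the natural community and germ-free larvae. Analyse by dish, look for survival below the germ-free level, and use the variation among dishes to size a final equivalence test.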